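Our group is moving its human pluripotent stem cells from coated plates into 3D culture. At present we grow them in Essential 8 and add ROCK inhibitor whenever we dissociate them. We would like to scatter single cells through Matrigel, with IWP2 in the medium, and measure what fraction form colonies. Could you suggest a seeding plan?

The main change is to add serum albumin alongside your ROCK inhibitor. Essential 8 has none, and the inhibitor that protects cells on a plate leaves many to die when they sit far apart in a gel. Together, the two can support survival about as well as CloneR.

Make complete Essential 8 with 1% (w/v) human or bovine serum albumin, filter it, and add 10 µM Y-27632 and 2 µM IWP2. For each 35 mm dish, suspend about 3,000 cells in 100 µL of this and combine with 100 µL Matrigel. Allow 30–60 minutes at 37°C for setting, then cover with 3 mL of the same medium. Drop the albumin after 24 hours, but continue IWP2 and, until you have tested its withdrawal, Y-27632. On day 5, divide colonies by cells seeded and multiply by 100.

The evidence is limited, and not every laboratory sees the same benefit. Make your first run a triplicate comparison of inhibitor only, albumin only, the pair, and 10% CloneR, all with IWP2.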